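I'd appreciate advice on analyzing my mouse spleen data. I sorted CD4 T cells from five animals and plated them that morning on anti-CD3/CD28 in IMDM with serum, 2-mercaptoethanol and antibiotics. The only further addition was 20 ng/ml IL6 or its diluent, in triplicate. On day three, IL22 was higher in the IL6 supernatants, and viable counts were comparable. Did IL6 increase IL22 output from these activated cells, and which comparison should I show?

Your readings reflect IL22 that accumulated over three days of activation, with the diluent wells showing what activation produces without added IL6. The paired difference between conditions is the comparison to show.

I would hesitate if the cells had been kept in IL7 and you wanted the effect of IL6 independent of it. IL7 can boost that response without raising the baseline, which calls for a washout and parallel wells with and without it. Your cells went straight from the spleen into medium with no maintenance cytokine, so you can use the data you have.

First confirm that the readings lie within the assay's range. Average the triplicates, then subtract the diluent mean from the IL6 mean for each mouse. Plot the five pairs and report the mean difference with its 95% confidence interval. A paired t test is suitable, on log concentrations if the spread grows with the signal.

Include the viable counts, which argue against a simple gain in cell number. If the interval lies above zero, conclude that IL6 increased IL22 output from anti-CD3/CD28-activated CD4 T cells.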